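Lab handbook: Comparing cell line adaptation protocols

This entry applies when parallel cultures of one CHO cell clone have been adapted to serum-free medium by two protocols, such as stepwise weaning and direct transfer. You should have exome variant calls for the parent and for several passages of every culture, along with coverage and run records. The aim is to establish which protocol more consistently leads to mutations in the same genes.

Always analyse these data both with and without mutations seen at a single passage. Combining all passages without this check can make a protocol look inconsistent merely because it yields more short-lived variants or false calls.

1. **Discard parental, synonymous and low-frequency variants.** This reduces background, but a call that is high at just one passage will survive it.

2. **Record how many passages contain each mutation in each culture.** Work with exact variants, because a gene can appear repeatedly through unrelated, momentary hits.

3. **Make an inclusive and a persistent gene set for every culture.** This is the decisive step. The inclusive set uses all retained mutations, and the persistent set uses those with at least two detections. Do not demand fixation, since lasting subclones count too.

4. **Count the genes that drop out.** Compare the counts across protocols, coverage levels and runs, because an imbalance may be biological or technical.

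5. **Score every pair within a protocol, in both versions.** Use the Jaccard index, J = genes in both / genes in either. Private single-passage genes raise only the denominator. Deducting the overlap expected by chance cannot undo this, as that amount is normally minute.

6. **Test the difference in mean J.** Shuffle protocol labels among cultures and recalculate it many times. Pairwise scores reuse cultures, so they are not independent observations.

7. **Rerun with high-frequency newcomers from the final passage restored.** They had no opportunity for a second detection.

8. **Record both effect sizes and P values.** Statements about durable change belong to the persistent sets. Suspect transients when filtering nearly erases the difference and the less consistent protocol shed more genes. A difference that holds up has other contributors, and a nonsignificant one does not demonstrate equivalence.

The filter needs a time series and may lose real adaptation if few passages were sequenced. Passenger mutations and mapping artefacts can also persist. There is little evidence on how large the dilution typically is, so judge it from your own two analyses.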